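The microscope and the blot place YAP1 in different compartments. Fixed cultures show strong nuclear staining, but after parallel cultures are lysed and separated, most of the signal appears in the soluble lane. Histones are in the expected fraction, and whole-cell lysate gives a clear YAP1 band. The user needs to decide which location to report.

**Likely cause:** YAP1 may have escaped during extraction. Histones bind too tightly to warn of this. Ordinary fractionation often tracks nuclear YAP1 well and remains the first choice for localization, but a conflict with imaging calls for crosslinking before lysis.

**Remedy:** Keep all solutions free of reductant until step 5.

1. Incubate rinsed, intact cells in PBS with freshly diluted 1 mM dithiobis(succinimidyl propionate), or DSP, for 30 minutes at room temperature.
2. Bring to 30 mM Tris pH 8.0 for 15 minutes, then rinse three times.
3. Lyse in detergent buffer with 6 M guanidine hydrochloride, protease inhibitors and RNase.
4. Collect the chromatin (15,000 × g, 10 minutes, 4°C) and rinse it five times in PBS.
5. Cleave the links by sonicating in LDS buffer with DTT and heating for 10 minutes at 70°C.

**Verification:** The pellet should keep YAP1 and lose actin. Evidence is largely qualitative, and losses differ inexplicably among laboratories, so process a sample without DSP alongside. Better recovery with DSP supports washout, although insolubility alone cannot establish chromatin binding.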